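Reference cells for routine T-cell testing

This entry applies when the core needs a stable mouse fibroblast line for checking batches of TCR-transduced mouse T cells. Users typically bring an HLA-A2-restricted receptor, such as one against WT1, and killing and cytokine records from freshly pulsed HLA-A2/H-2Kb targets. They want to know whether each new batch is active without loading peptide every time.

1. **Specify a single-chain trimer with human β2m, native Y84 and H74L.** Positions refer to the mature heavy chain. Do not match β2m to the host species. Chimeric trimers combining mouse β2m with Y84A or a Y84C-linker disulfide can be wholly nonstimulatory, which would make you discard good batches.
2. **Assemble the parts in order.** Use the human β2m leader, the epitope immediately after it, a 15-residue glycine-serine spacer lacking cysteine, mature human β2m, a 20-residue glycine-serine spacer and the membrane-bound heavy chain. Its HLA-A2 α1 and α2 hold the peptide, while H-2Kb α3 binds mouse CD8. Supplying whole antigen instead is unreliable, possibly because of poor processing.
3. **Prepare a second line with an unrelated epitope.** It defines background.
4. **Qualify the effectors on pulsed cells bearing untethered heavy chain.** Raise low HLA with IFN-γ beforehand. This distinguishes bad T cells from bad targets.
5. **Stain for human β2m.** This establishes surface expression, though it cannot establish recognition.
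6. **Run killing and cytokine pilots on both lines.** Read some supernatant undiluted, since there may be little above background.
7. **Troubleshoot one variable at a time.** It is unknown whether the β2m species, Y84 or H74L accounts for the design's success. Separate them and retain whichever version stimulates specifically.
8. **Add an almost nonbinding TCR.** Unnaturally dense antigen can make poor receptors pass, and this varies with the cell line.
9. **Check growth before extending the work to implanted tumors.** Compare modified and parental lines in HLA-A2/H-2Kb transgenics. Human β2m does not necessarily provoke rejection.

The evidence is thin and comes from tumor cells, so qualify fibroblasts and every new epitope yourself. This assay says nothing about natural processing. Working trimers that are fully mouse or fully human need no redesign.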